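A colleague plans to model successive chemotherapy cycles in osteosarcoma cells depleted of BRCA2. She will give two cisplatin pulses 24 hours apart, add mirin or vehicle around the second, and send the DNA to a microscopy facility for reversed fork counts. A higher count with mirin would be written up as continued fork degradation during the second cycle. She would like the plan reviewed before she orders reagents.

The earlier pulse is the detail that matters. Pre-dosing abolishes fiber tract shortening in BRCA2-depleted osteosarcoma cells, so degradation cannot be taken for granted in cycle two. In pre-dosed BRCA1-null ovarian cells, mirin raises reversed fork counts despite intact tracts, and her cells could well do the same.

Before paying for microscopy, she should run IdU/CldU fibers through both pulses, with mirin and with vehicle, measuring IdU length on at least 150–200 two-color fibers each. She should also ask the facility to record single-stranded gaps on daughter arms, away from the junction, since mirin reduces those in the ovarian cells.

Should tracts prove intact, a reasonable first attempt is to count reversal in BRCA-proficient cells under the same treatments, adding a control without the earlier pulse. If mirin lifts a low count, that supports the idea that it shifts forks from repriming to reversal. A high count that stays put is inconclusive, as pre-dosing induces little or none of the repriming enzyme PRIMPOL in proficient cells.

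She should proceed with fibers added, and claim continued degradation only if they show shortening that mirin blocks.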